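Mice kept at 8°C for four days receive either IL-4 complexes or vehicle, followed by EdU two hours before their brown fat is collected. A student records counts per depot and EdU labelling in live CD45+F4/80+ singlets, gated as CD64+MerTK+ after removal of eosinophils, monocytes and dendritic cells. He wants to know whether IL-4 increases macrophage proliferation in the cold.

**1. When can cycling in an F4/80+ gate be wrongly credited to macrophages?**

This happens when the gate also holds monocyte-derived dendritic cells, which express F4/80 and expand in cold brown fat. Limited single-cell evidence places proliferation there mainly in dendritic cells, so they could raise the pooled signal while macrophages barely divide.

**2. Does that concern apply to this student's measurement?**

It does not. He removed dendritic cells and required both CD64 and MerTK, so the identity of the labelled cells is already established. He can read their EdU uptake as macrophage DNA synthesis without adding markers or repeating the experiment.

**3. How should he analyse the data?**

He should proceed in the ordinary way. For each mouse, he divides EdU+ macrophages by all gated macrophages, then compares treatments with mice as the replicates. He reports counts per depot alongside these fractions. A higher labelled fraction with IL-4 would support increased local macrophage proliferation, since two hours leaves little time for labelled marrow precursors to arrive and mature.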